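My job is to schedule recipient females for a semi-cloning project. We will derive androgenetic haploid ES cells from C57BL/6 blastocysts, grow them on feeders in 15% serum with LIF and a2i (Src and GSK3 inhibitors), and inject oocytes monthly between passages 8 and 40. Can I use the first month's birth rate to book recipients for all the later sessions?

That forecast assumes the donor cells stay the same while they sit in their starting medium. But an inherited property can wear away over repeated divisions, so early performance may promise too much.

These cells need paternal methylation at H19 and IG-DMR to support development. In serum plus a2i it gradually declines, with serum the likely culprit, and births decline too. I would book too few recipients for the later sessions.

The culture schedule therefore comes first. I'll plate blastocysts in 15% serum, because serum-free outgrowths fail to passage, and put a permanent move to serum-free N2B27 on the calendar after passage one or two. Feeders, LIF and both inhibitors (1.5 µM CGP77675, 3 µM CHIR99021) stay throughout. I'll bisulfite-sequence both regions early and again before confirming the late bookings.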